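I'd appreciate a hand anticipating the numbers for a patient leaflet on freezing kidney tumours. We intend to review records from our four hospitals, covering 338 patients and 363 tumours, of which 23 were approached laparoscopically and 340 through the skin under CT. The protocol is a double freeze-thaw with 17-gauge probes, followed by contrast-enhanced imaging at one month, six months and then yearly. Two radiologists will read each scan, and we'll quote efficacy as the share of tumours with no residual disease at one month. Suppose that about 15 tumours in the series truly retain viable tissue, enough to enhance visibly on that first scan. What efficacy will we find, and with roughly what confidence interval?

You should find an efficacy of about 96%, with a 95% confidence interval of roughly 93% to 98%. Fifteen visibly enhancing tumours should be picked up by your two readers, leaving 348 of 363 clear, or 95.9%. Few patients have multiple tumours, so clustering will barely widen that interval.

Including the laparoscopic cases makes little difference because they are only 6% of the series. Even if all 15 failures were among tumours treated through the skin, that group's efficacy would be 95.6%. For the leaflet, you could say: "About 96 in every 100 tumours treated show no sign of remaining tumour on the scan one month later."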